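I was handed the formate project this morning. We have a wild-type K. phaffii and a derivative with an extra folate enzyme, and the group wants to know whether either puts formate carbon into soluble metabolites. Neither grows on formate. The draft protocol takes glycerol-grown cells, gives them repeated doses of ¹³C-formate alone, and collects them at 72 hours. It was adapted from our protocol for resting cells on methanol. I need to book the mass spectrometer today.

Can I keep the methanol schedule? Methanol provides up to two NADH per molecule, and resting cells can go on gaining label from it for days. Formate provides one, which has to pay for maintenance as well as assimilation. If my cells run short of energy, incorporation will stall while old, unlabelled biomass keeps feeding the soluble pools. At 72 hours I could call a strain negative after much of its label had come and gone. Further doses won't reliably prevent that.

So I'll book the main harvest for 24 hours. I'll add a 2-hour sample to see where carbon enters, and retain 72 hours only to measure any decline. Each gets a matching unlabelled control, against which I'll measure the drop in M+0, starting with serine and methionine.

Every eight hours I'll also calculate uptake as (formate after the last dose − formate now)/(hours × OD). A sharp fall means I harvest early.

Starvation is only the likely explanation, and 24 hours is an approximate choice. My own time course will have to show whether it suits both strains.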